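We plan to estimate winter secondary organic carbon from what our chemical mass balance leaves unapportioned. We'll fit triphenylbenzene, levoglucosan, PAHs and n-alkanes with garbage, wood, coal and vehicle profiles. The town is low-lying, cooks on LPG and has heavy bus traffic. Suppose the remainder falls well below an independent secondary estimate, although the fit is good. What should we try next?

Start with the source list, since anything missing from it has been fixed at zero. When a model holds one part at a wrong value, its adjustable parts compensate, and the fit can stay excellent. Voltage dyes show this: calibrate with overstated sodium and chloride permeabilities, and the dye's fitted sensitivity comes out too high on a perfectly smooth curve.

Your zero is LPG. Gas exhaust can be rich in PAHs, and other sources probably need much more carbon to supply the same amount. That extra carbon comes out of your remainder, so you would understate secondary formation.

Triphenylbenzene won't hold garbage burning still. On limited evidence, omitting gas worth 1–2% of organic carbon can raise garbage 1.3–1.7 times and cut the remainder by a sixth to a third, with R² hardly moving. Put gas in the base run, using a natural gas profile if you have none for LPG. Change nothing else, and compare every source and the remainder between the two runs.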